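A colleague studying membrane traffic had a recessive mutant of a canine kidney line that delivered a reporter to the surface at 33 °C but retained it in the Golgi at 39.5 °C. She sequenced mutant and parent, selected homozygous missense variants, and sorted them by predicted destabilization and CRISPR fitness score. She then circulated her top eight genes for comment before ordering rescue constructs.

The list needs rebuilding before she orders. Warm cells may depend on a trafficking protein that cooler cells can do entirely without. Her selection discarded the truncations that could reveal this, and fitness scores from 37 °C would bury missense alleles of the same gene. She should restore nonsense, frameshift and canonical splice variants and stop treating dispensability as evidence against a candidate. The Golgi block offers a fairer way to narrow the field: prioritize genes involved in Golgi export and related transport, testing both likely nulls and plausible heat-labile proteins.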